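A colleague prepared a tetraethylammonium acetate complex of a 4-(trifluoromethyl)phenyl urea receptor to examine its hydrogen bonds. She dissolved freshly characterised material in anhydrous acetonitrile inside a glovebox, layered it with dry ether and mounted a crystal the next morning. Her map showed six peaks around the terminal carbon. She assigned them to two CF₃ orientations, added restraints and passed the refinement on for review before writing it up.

Her approach is appropriate. There is a circumstance in which a salt like this deserves a chemical check first: after weeks in a wet solvent such as aqueous ethanol, a CF₃ para to NH may have become a carboxylic acid. That possibility rests on slender evidence, but it would justify looking for a planar group and taking a mass spectrum of the liquor. Her crystal grew overnight from fresh material in dry solvents, so it had neither the water nor the long standing. Rotational disorder is the natural reading, and the refinement can be completed in the normal way.

1. Sort the six peaks into two sets of alternating positions. Each should form a tripod, with C–F distances near 1.33 Å and F–C–F angles near 106°.

2. Put the sets in separate disorder parts and tie their occupancies to one free variable, so that they total one. A single orientation would leave real density unexplained.

3. Apply similarity restraints to the six C–F bonds, and separately to the F···F distances within the sets. In SHELXL, SADI does this. It keeps the weaker component chemically reasonable.

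4. Refine isotropically until the occupancies settle, then anisotropically with rigid-bond and similarity restraints such as RIGU and SIMU. A very weak component can stay isotropic.

5. Inspect the final difference map and ellipsoids. No substantial peaks or holes should remain around the group, and the refinement should converge without heavy restraints.

6. Locate the urea hydrogens and refine them, restraining the N–H distances if needed. Confirm that there is one cation for each acetate, then tabulate the hydrogen bonds she set out to measure.

7. Run the usual validation, and record the occupancies, restraints and growth conditions in the deposited file.

Once these routine checks are satisfied, she can report the structure as the intended complex. Nothing in its history calls for further analysis of the liquor.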